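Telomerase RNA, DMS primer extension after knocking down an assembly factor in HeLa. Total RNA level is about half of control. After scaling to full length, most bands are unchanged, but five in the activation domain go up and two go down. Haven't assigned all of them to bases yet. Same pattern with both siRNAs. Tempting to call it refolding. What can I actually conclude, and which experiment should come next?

You can conclude that knockdown changes reactivity in the activation domain, and two siRNAs make an off-target effect unlikely. Refolding is still unproven. This domain binds TERT, so altered protein occupancy is my first bet. With half the RNA gone, you could also be seeing a different mix of precursors and assembled particles.

First assign all seven bands with a dideoxy ladder, remembering that stops run one nucleotide short. Keep all that depend on DMS, including G and U, using matched telomerase RNA inputs. A reactive U may be a pseudouridine whose exposure or level has changed. That link is uncertain, so check any by CMCT mapping of pseudouridines in both conditions.

Then probe control and knockdown RNA both in cells and after gentle deproteinization, without heating. Differences that persist at A or C support an altered fold, which compensatory mutations can test. If they vanish, they reflect protein contacts or a protein-dependent fold, and I would measure telomerase RNA recovery in a TERT immunoprecipitation.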